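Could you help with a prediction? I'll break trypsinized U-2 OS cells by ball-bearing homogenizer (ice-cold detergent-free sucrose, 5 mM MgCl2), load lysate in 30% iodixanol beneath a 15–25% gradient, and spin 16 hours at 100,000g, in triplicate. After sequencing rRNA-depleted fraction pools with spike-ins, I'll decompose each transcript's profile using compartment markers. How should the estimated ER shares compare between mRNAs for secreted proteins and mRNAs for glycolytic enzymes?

Messages for secreted proteins are tethered to the ER through translating ribosomes, whereas those for glycolytic enzymes are mostly on free polysomes. Cold, detergent-free homogenization with magnesium preserves that attachment as the ER fragments into vesicles.

One concern is that the gradient could sort RNA complexes by physical properties unrelated to location. As rough estimates, 15–25% iodixanol in sucrose spans 1.10–1.16 g/ml and the load is about 1.18. ER vesicles generally band within that gradient range, while free ribonucleoproteins are around the load density or higher. Membrane-bound messages therefore rise and free polysomes stay low. Transcript length and ribosome number affect speed, but cannot supply the buoyancy of a membrane. Erasing the contrast would require wholesale detachment of secretory messages or membrane trapping of glycolytic ones, and neither is likely here.

Incomplete flotation is another possibility. At 100,000g, a vesicle with an effective flotation coefficient of roughly 20–100 S moves about 0.7–3.5 cm per hour. Sixteen hours is thus ample for most vesicles to leave the load, even as they slow near equilibrium. Some small or heavily ribosome-coated vesicles may lag, but the ER markers will share that behavior.

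Secreted-protein mRNAs should show much higher estimated ER shares, roughly 70% or more for typical transcripts, against about 20% or less for glycolytic mRNAs, which should be mainly cytosolic. The exact percentages will depend on the markers, and very short secretory coding sequences may score lower, but the overall difference should reflect real localization.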